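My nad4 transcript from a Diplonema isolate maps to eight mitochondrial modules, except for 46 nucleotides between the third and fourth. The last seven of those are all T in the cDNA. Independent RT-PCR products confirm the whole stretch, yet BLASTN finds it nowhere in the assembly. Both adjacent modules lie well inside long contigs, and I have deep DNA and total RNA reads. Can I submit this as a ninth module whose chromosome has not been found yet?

First extend modules three and four into their own genomic flanks, counting genomic A opposite cDNA G and genomic C opposite cDNA T as matches. These are the signatures of A-to-I and C-to-U editing, which can be so concentrated at module ends that BLASTN drops the whole end. Your RT-PCR confirms that the RNA exists but cannot say where it is encoded.

Take about 60 bases after match three and 60 before match four, in transcript orientation. Lay them against the stretch without gaps, each anchored at its existing match. Either or both may contribute, but distrust very short extensions and differences running the wrong way. The seven terminal Ts may be appended uridines, so the flanks might need to explain only 39 bases.

If they do, submit eight modules with revised boundaries, annotating edits and added uridines separately and flagging bases of ambiguous origin. Rule out variants with your DNA reads, and look for precursor RNA joining the stretch to the module body and its unprocessed flank.

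Otherwise, search every contig and the raw DNA reads with the same allowances. Call the stretch unassigned until you locate it.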